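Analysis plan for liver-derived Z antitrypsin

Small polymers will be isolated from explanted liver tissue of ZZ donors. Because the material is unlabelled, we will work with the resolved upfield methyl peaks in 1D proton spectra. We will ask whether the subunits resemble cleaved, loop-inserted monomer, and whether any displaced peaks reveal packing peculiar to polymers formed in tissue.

The comparator will be glycosylated plasma Z protein cleaved with chymotrypsin. This matches the variant, includes glycans and, crucially, places the break at P1–P1′. In the few peaks that 1D spectra resolve, this product lies closer to small liver polymers than the Glu-C product does. Glu-C breaks the loop at P5–P4, causing offsets near the base of sheet A that we might wrongly credit to packing in tissue.

Bovine chymotrypsin and Z protein will be incubated at a molar ratio of 1:1.5 overnight at 37 °C. Following an inhibitor quench, anion exchange (20 mM Tris, pH 8.0, 0–1 M NaCl) will remove intact protein and covalent complex. We will obtain extra plasma to cover the share consumed as complex.

Both spectra will be collected at 328 K in a common buffer, and we will tabulate polymer minus monomer shifts for each resolved signal. Conclusions will cover those signals alone. A peak will be pursued as a feature of liver polymer only if it departs from the chymotrypsin-cleaved comparator.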